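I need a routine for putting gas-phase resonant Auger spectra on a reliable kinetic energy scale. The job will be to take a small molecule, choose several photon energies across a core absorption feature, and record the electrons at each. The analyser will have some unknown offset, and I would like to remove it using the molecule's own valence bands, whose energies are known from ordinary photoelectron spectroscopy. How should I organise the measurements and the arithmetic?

My instinct is to use the vibrational origin that dominates the direct spectrum, but I can't count on finding it on resonance. Pyrrole's first band can lose its recognisable origin at the carbon K-edge, probably through nuclear motion in the core-excited state, while its second band changes much less. For another molecule I have to check both points. If I label an excited peak as the origin, all my kinetic energies will come out too high.

First, I'll record the valence bands several eV below the resonance and at every resonant energy I need. The slits and pass energy must stay the same. An ultraviolet spectrum with finer resolution wouldn't let me separate reshaping from blurring.

Second, I'll convert to binding energy using calibrated photon energies and overlay the traces. This is the step that matters most, and I mustn't slide peaks into agreement, since that would hide the movement I'm looking for. An origin missing only on resonance indicates real reshaping. If it is missing below resonance too, I should look to resolution or signal.

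Third, I'll choose the reference. A resolved, securely assigned origin stays my choice even when weak, because its binding energy is independent of the ionisation route. Without one, I'll start with the prominent peak of the least changed band, which for pyrrole is at 9.2 eV.

Fourth, I'll follow that peak through every trace to see that it stays measurable and in place. Any shift goes into my uncertainty, along with the precision of the reference value.

Finally, if it is steady enough, I'll take BE_ref from the same feature in the direct spectrum, measure KE_ref, and add Δ = (hν − BE_ref) − KE_ref to the kinetic energy axis. If no band holds still, I'll calibrate with a reference gas or the off-resonance spectra at identical analyser settings.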